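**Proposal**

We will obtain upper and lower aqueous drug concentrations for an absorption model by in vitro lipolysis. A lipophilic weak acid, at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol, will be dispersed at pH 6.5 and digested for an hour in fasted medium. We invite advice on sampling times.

**Review**

You need the extremes of a process that starts abruptly, and those can vanish as the system settles. In blood cultures, for instance, low oxygen suppresses natural killer cell interferon early, but the difference reverses within a week, probably because the controls change. Here, drug returning to solution could make an endpoint value too generous a lower bound.

Formulations like yours can reach their maximum during dispersion and their minimum a few minutes into digestion, when drug shifts temporarily into dense oil and precipitate. Please specify one sample just before enzyme and another about 5 minutes after, with immediate lipase inhibition. Confirm the minimum for your drug in a pilot covering 2 to 60 minutes.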